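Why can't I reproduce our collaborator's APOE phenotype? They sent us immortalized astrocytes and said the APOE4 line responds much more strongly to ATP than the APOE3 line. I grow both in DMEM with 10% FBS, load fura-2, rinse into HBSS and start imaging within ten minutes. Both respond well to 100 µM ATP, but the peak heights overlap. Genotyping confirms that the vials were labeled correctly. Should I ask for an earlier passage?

Repeat the recording with 10% FBS in the bath before requesting new cells. APOE3 peaks are normally less than half the height of APOE4 peaks in serum, but they catch up after just 2-5 minutes without it. APOE4 peaks hardly move. Your HBSS rinse could therefore explain the overlap, and letting the cells adapt overnight would not help.

After loading, wash two or three times in phenol-red-free DMEM with 10% FBS, buffered to pH 7.4, and leave the cells there for 20-30 minutes. Image at 37°C in that medium, and dissolve the ATP in it too. Stick to one serum lot.

Alongside these, run coverslips switched to HBSS five minutes before recording, plus some switched and then returned to serum for five minutes. Compare background-corrected F340/F380 rises over three or more passages, testing the genotype-by-medium interaction. A reversible increase confined to APOE3 would identify the bath as your problem. Support for this effect is limited to a single immortalized pair, so confirm it with another lot. If peaks still match in serum, check for dye saturation.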